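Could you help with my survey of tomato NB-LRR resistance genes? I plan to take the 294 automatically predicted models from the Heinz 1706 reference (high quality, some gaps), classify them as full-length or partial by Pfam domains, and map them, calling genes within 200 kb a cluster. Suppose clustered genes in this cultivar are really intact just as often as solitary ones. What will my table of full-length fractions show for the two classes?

Each gene passes through assembly, prediction, domain detection and cluster assignment before entering the table. At assembly, gaps and collapses fall disproportionately among similar tandem copies, removing parts of clustered genes. At prediction, neighbouring paralogues encourage misplaced exons, splits and fusions. Fusions can hide partial genes, but splits turn one intact gene into two partial models. Pfam then misses some divergent repeats, although that should affect both classes fairly similarly.

Cluster assignment adds a directional error. A split solitary gene becomes two models within 200 kb, so its fragments leave the solitary class and count as a cluster. As a rough illustration, take 100 genes per class, each class 70% intact, and split five intact genes in each. The solitary class becomes 65 of 95, or 68%, while the clustered class becomes 65 of 115, or 57%. Thus even a modest, equal error rate creates a sizeable difference.

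The table will most likely show a lower full-length fraction among clustered genes despite equal true integrity, with the exact gap depending on annotation quality. Before interpreting it, reannotate partial models from genomic sequence and transcript evidence, merge split models, separate fusions, mark gap-adjacent loci as unresolved, and only then assign clusters.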